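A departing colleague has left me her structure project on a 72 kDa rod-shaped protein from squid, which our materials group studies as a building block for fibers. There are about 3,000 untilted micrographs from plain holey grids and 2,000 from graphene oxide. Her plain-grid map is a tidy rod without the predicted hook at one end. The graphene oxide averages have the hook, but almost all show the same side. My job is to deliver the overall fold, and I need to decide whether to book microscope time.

A reconstruction shows what most of its particles have in common, so a hookless map does not prove that every molecule lacks a hook. A complete minority could be buried in the plain-grid data, possibly facing in directions that graphene oxide never allows. Keeping only the handsomest classes would have thrown it away. Tilting costs signal that this little rod can hardly spare, so I will look before I book.

First I will process the graphene oxide images alone and compare matching views across the preparations, until I can recognize the hook reliably.

Next comes the part that deserves most of my week. I will go back to her full plain-grid stack, including everything she rejected, and remove the heavily populated hookless classes. I will classify what remains in 2D with more classes, giving rare views room to form their own averages. I will keep changing the number and rerunning until nothing new and complete turns up. Any class with both secondary structure and a hook stays, however few its members. I will not delegate this to 3D classification, which may leave the two forms mixed.

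Then I will compare orientation plots. If the recovered particles cover the gaps, I will merge the two intact sets, drop duplicates and refine jointly. I will inspect angular coverage and directional resolution and count helices against the prediction. A fading hook will mean my selection was too generous.

If the right views exist but are rare, I will divide my particle shortfall by the intact yield per micrograph and collect that many more untilted images. I would use holey gold for consistent quality, without expecting less damage, and aim for the thinnest ice that still contains rods.

Experience with this approach is narrow, and my own intact fraction must decide. If I find no hooks, or only familiar views, I will test 30–35° tilts and require crisp new views and a better map before continuing. My report should also note that the support might stabilize a naturally floppy hook.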